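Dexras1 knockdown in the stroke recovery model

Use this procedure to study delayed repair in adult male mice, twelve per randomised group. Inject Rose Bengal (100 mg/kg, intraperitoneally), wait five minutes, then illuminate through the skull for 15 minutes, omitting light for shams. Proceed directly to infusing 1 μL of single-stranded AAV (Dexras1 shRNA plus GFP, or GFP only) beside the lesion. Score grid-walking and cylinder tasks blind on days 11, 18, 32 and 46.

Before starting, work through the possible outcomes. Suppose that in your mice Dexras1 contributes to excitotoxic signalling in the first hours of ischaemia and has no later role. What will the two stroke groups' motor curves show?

The two curves should overlap within animal-to-animal variation. Both stroke groups will show more foot faults and greater forelimb asymmetry than shams on day 11, followed by similar partial recovery through day 46.

To shrink the initial lesion, the virus would have to deplete Dexras1 within hours of infusion. Single-stranded AAV must first reach the nucleus, uncoat and become double-stranded. The shRNA must then accumulate, and existing Dexras1 protein must decay. Useful knockdown takes roughly one to three weeks, whereas the photothrombotic infarct is largely established within a day or so. Both groups therefore undergo excitotoxic injury with normal Dexras1 levels, and by the time the protein falls, it has no remaining role to lose.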